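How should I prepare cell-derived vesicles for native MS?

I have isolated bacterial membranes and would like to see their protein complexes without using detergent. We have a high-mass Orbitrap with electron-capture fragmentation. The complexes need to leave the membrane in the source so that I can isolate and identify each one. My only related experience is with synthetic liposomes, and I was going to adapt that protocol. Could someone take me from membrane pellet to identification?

The change that matters most is to spray with 5% (v/v) plain glycerol as your supercharger.

Liposome protocols remove glycerol and add a strong agent, such as glycerol carbonate, to disperse up to 1,000 lipids per protein. Native membranes have about 30–50, so milder supercharging should suffice. Their crowded vesicles also tend to aggregate, which can end the spray before you collect the roughly 2,000 microscans a fragmentation spectrum needs. Glycerol both supercharges mildly and stabilizes membranes.

1. Homogenize the pellet in 500 mM ammonium acetate. Form vesicles by nitrogen cavitation, which avoids sonication's local heating. Start near 750 psi for 20 minutes on ice, and adjust the pressure until light scattering shows uniform diameters of 100–200 nm.
2. Clean up on a 100 kDa filter. Finish in 500 mM ammonium acetate and 5% glycerol at about 300 μg/mL total protein.
3. Spray from uncoated 4–5 μm emitters with a platinum wire at 1.2–1.5 kV. Keep emitter size and position consistent, since supercharging depends on initial droplet size.
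4. Start near −160 V desolvation and 300 °C, with about 5 V in the collision cell for surveys.
5. Run a glycerol-free aliquot at identical settings. Check whether glycerol gives more resolved complexes without collision-cell activation and a signal that lasts the whole acquisition. Judge any concentration change the same way.
6. Isolate each complex and identify it by combined electron-capture and collisional fragmentation. Separately eject subunits, confirming that masses and charges sum to the precursor and that expected cofactors remain.

The evidence is narrow, so treat 5% as a starting point and the lipid-ratio explanation as unproven. Membranes with only about three lipids per protein may need no supercharger. Expect to see mainly abundant proteins with large solvent-exposed regions, as deeply embedded ones can be missed.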